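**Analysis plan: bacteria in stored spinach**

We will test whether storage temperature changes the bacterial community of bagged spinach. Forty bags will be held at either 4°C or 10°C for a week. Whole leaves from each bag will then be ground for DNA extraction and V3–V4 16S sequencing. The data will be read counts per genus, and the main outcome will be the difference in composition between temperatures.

We will replace 785R with a primer whose 3′ base matches bacteria but mismatches spinach chloroplast, ordered with one phosphorothioate bond between its last two bases. Proofreading polymerases can otherwise remove the mismatch. The bond prevents this on other templates, though its benefit for chloroplast is unproven.

In grapevine galls, standard primers return almost entirely host reads, and a terminal mismatch nearly eliminates chloroplast while mitochondria keep amplifying. We expect heavy host amplification from ground leaves too, but suppression in spinach needs testing, and outcomes vary among laboratories.

Before ordering, we will align the primers to both spinach organelle rRNA genes and check SILVA coverage, allowing five mismatches at most and none in the final five bases. Three extracts and a blank will then be sequenced with each primer pair under identical PCR conditions, with chloroplast, mitochondrial and bacterial reads tallied separately.

If chloroplast persists, we will recheck the mismatch, bond and enzyme, then try C3-spacer blocking primers. If it nearly vanishes, we will adopt the new primer and budget depth from the lowest pilot bacterial fraction.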